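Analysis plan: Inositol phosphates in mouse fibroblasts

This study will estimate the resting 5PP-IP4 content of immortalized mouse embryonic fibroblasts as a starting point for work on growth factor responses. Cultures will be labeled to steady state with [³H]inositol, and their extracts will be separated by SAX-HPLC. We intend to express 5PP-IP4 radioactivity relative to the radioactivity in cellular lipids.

The assignment rests on retention time alone. In HCT116 cells, IP6K loss strongly reduces the 5PP-IP4-matching peak but leaves a remnant, while a nearby IP5 peak grows. Fibroblasts may behave differently, so we will compare wild type with cells lacking every expressed IP6K. Both minor peaks will be located with radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5, integrated separately and normalized to lipids. If the knockout's 5PP-IP4 peak disappears, the usual assignment stands. Otherwise, we will report the remnant as unidentified and only wild type minus knockout as IP6K-dependent.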